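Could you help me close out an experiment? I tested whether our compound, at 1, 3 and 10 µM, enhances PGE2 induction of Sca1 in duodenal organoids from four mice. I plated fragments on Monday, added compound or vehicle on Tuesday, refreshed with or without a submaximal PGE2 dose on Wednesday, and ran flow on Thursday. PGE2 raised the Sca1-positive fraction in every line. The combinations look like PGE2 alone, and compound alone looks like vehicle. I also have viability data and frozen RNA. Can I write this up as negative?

Yes, provided the numbers bear out your impression.

A negative in this assay is suspect when the compound first goes in around Day 3 or later. By then the burst of YAP activity that follows plating is waning, so something that sustains YAP can be missed even though PGE2 continues to work. Your Tuesday addition was Day 1, and the exposure fell within the roughly 72-hour active period. That concern does not apply, and you can analyze the data you have.

1. Apply consistent gates for single, live cells, and export the Sca1-positive percentage. Average technical wells within each mouse and condition, so that you have four biological replicates.
2. Compare the dead-cell fractions across treatments. Substantial toxicity at a concentration would make that concentration hard to interpret. Use the viability measurements for this, as organoids can stop budding without dying.
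3. For every mouse and concentration, work out (combination − PGE2 alone) − (compound alone − vehicle). This is the extra response beyond additivity, in percentage points. Your submaximal PGE2 dose left room to see an increase.
4. Plot the four values at each concentration with their mean and 95% confidence interval. With four mice, the interval is the mean plus or minus 3.18 standard errors.
5. Compare the upper limit with the smallest enhancement you would pursue. If it is below that threshold, you have a useful negative. If the interval includes both zero and a worthwhile effect, describe the estimate as imprecise.
6. If you want a second readout, measure Clu in the stored RNA.

Assuming the interactions cluster tightly around zero, write: "The compound, added on Day 1 at 1 to 10 µM, did not detectably enhance PGE2 induction of Sca1-positive cells." You can then move on to your next candidate without repeating this on another schedule.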